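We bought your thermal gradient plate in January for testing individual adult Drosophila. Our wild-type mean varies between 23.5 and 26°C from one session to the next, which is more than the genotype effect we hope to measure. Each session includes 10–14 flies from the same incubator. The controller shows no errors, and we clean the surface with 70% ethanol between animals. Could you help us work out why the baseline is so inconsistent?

The likeliest explanation is ordinary sampling variation, possibly with a time-of-day effect on top. Individual flies often differ by a couple of degrees. With a standard deviation of 2°C and 12 flies, session means will scatter about 1.2°C either side of the true value, which is nearly your whole range.

I'd check these in order:

1. Test whether the sessions really differ by running a one-way ANOVA on your individual wild-type values, with session as the factor. If the spread is no more than expected by chance, you mainly need more flies.
2. Plot preference against time since lights-on. It normally rises by about 1 to 1.5°C through the day, so if you see that trend, keep to a fixed testing window. If you give each fly 20 to 30 minutes, try one reading at three minutes instead. Lone flies usually settle by then, so you could fit 24 to 30 into two hours, including handling. Timing may vary with the plate and genotype, so first check that readings at 3, 10 and 20 minutes have similar means and scatter, using about a dozen flies per genotype.
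3. Compare how flies were handled in high and low sessions. Standardize sex, age (3 to 7 days) and rearing density, and avoid CO2 for at least 24 hours beforehand. Keep flies on food until their turn, because hungry flies choose cooler temperatures.
4. Measure the surface at five positions with a fine thermocouple, lid closed, at the start and end of several sessions. Room temperature and drafts can shift it without triggering a controller error. If it moves more than about 0.5°C, shield the plate, allow at least 30 minutes to equilibrate, and calibrate each session.
5. Look for flies stalled at the cold end on low days. Condensation can trap them, so keep the dew point a few degrees below that end. Let the ethanol evaporate fully too, since it cools the surface and its odor affects behavior.

Whatever you find, alternate genotypes within every session and include session as a blocking factor, so shared baseline shifts cancel. At that standard deviation, detecting a 1°C difference takes about 65 flies per genotype. If the surface readings still drift in a stable room, send us those readings and your setpoints so we can investigate the unit.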